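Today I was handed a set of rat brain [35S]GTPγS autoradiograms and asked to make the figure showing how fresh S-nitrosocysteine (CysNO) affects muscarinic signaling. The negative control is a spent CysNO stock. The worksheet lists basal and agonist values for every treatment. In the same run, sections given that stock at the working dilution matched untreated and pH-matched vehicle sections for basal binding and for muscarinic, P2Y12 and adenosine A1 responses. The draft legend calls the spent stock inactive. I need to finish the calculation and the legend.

My first question is whether anything beyond its age justifies calling that stock inactive. CysNO left in air and light can shut down receptor-stimulated binding in brain sections, probably because of something formed as it decomposes. A lost color or absorbance peak would not reassure me, since a suppressed control could make the fresh donor look far more stimulatory than it is.

Here, though, the worksheet answers the question. This very stock, at the dilution used, behaved like untreated tissue and vehicle across three receptors. One of them is A1, where a loss of response would have exposed general interference. The stock is inactive in this assay, so I can use it as the negative control without ordering more sections.

I will calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal) for each treatment and plot fresh donor beside spent donor and vehicle. The legend can stay, with a sentence noting the comparison that supports it. That statement will apply to this batch only.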